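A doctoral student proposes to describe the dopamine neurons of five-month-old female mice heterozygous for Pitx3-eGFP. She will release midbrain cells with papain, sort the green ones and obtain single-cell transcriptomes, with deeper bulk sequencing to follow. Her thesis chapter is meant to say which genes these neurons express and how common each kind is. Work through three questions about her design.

**1. Which cells belong in her dopamine profile?**

Only those in Th-expressing clusters belong there. She should be prepared for more than half her sequenced cells to express little Slc6a3, the gene for the dopamine transporter Dat. About one in two such cells lacks Th and dopamine machinery, so accepting everything green could make one cell in four non-dopaminergic.

She should define her target first, remembering that some dopamine subtypes are Dat-low. She can then identify clusters through Nxph4, Gad2, Slc6a3 and Th, and pool those with Th. This is a practical route with no demonstrated superiority over others.

**2. Where should her subtype frequencies come from?**

They should come from sections of five-month-old animals. Tissue estimates place Dat-low cells at around ten percent, far below their possible sorted share, and excluding Th-negative clusters does not restore the proportions. The favoured explanation, still unproven, is that long-projecting Dat-high neurons die during isolation. Undercounting in tissue may play a part too.

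In situ sequencing of subtype markers at four coronal midbrain levels, on 10 μm sections, would serve. She should list how many cells were filtered out or left unassigned.

**3. What must she do before the bulk run?**

She needs her own purity measurement, as these approximate fractions are not correction factors. She should stain sorted cells and age-matched sections in the same way for Th and Slc6a3 mRNA, scoring each cell with GFP protein even when both transcripts are missing.

A large Dat-low excess after sorting points to isolation and calls for tissue proportions, though it leaves fragility, dissection, gating and transcript loss all possible. Matching shares suggest assay differences, making these direct counts preferable.

With few Th-negative sorted cells, she can pool and quote the purity. With many, she should try gating on GFP plus a Dat-Cre-driven red reporter for Dat-high cells. As that combination still needs validation, she should repeat the stain and sequence only a pool that passes.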